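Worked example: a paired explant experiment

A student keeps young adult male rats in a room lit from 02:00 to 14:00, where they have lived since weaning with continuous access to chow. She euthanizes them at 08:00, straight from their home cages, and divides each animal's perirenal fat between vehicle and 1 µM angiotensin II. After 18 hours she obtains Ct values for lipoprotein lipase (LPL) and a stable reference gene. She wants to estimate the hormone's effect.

The ordinary paired analysis is appropriate. Morning dissection becomes a concern when it falls near lights-on, because perirenal fat taken at lights-on or mid-dark can fail to respond even when the donors have eaten. Fat taken six or twelve hours into the day does respond, probably because it holds more of the signalling enzyme phospholipase C β4. In this room, 08:00 is already six hours after lights-on, and food was never withdrawn. The student has no reason to reschedule or repeat the collection.

She first averages technical replicates and calculates ΔCt for each sample as LPL Ct minus reference Ct. For every rat, treated ΔCt minus vehicle ΔCt gives ΔΔCt. She then finds the mean ΔΔCt and its 95% confidence interval, counting each rat as one replicate. A paired t test on the ΔCt values assesses the treatment effect.

Finally, she converts the mean and interval limits using fold change = 2^(−ΔΔCt). A value below one indicates suppression. She reports the estimate as it stands, together with the dose, lighting schedule and collection time.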